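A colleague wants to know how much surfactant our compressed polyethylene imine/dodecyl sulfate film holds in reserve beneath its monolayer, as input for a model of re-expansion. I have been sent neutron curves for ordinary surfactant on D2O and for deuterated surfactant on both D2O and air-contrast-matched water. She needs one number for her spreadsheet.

Her reserve scales with bilayer coverage, which may differ between these samples. Two compositions can agree near 40% while deuterated surfactant on D2O shows nothing resolvable, so a forced common value could bias her model.

I'll simulate each curve from zero coverage upward, then fit with the monolayer, its bound polymer and all thicknesses linked. The fractions of bilayer and attached polymer will float per contrast, zero included. If this clearly outperforms linking everything, she gets reserves labelled by composition, each calculated as φd/(N_A V) from bilayer fraction, thickness, Avogadro's number and molecular volume.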